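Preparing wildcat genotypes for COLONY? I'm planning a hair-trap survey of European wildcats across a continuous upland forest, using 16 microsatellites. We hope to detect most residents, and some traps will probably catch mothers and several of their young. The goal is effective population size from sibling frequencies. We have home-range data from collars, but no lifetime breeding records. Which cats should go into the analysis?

The standard move is to drop close relatives within some convenient distance, assuming that a wider one can only raise the estimate. That assumption is unsafe. In densely sampled, expanding wolves typed at few microsatellites, widening removal from 10 to 25 km lowers the estimate by roughly 40%. This is untested for wildcat-sized territories, so assume that distance could matter and take your starting scale from the collars.

Choose a first-degree relatedness cutoff from simulated families, starting around 0.45. Make one dataset by dropping a member of each qualifying pair within about one home range, and another using a clearly wider distance. Run both with full likelihood and mating settings appropriate to wildcats.

Then randomly thin the first dataset to the size of the second several times and rerun. If cats behave like wolves, the wide estimate will be lower. A matching drop under random thinning points to sample size, so retain more cats or add markers. A smaller drop implicates which cats were removed. Use the one-home-range dataset for your main estimate, and report the comparison alongside it.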